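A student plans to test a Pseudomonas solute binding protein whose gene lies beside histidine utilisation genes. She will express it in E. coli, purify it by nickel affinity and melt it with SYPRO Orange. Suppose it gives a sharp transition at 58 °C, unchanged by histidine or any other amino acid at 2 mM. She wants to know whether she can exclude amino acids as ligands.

Excluding them now could throw away the true ligand.

**Why is a sharp but unmoved transition insufficient?** A recombinant protein that binds a common metabolite tightly can show no shift after ordinary purification, yet shift by around 10 °C once exhaustively dialysed. Support is thin and comes mainly from the arginine-binding protein AotJ, so she must test whether hers behaves likewise.

**Wouldn't 2 mM ligand stabilise the protein even if its site were already filled?** Normally it should, which is one reason the cause remains unsettled. Ligand carried over from E. coli is one possibility, and interference from imidazole or nickel is another. Dialysis addresses both, so the equilibrium argument does not justify omitting it.

**What should she do next?** She should run four consecutive dialysis steps with strong agitation and repeat the screen, including histidine and the other original compounds. This costs a few days and some protein, without guaranteeing a hit. She should take shifts above about 2 °C to isothermal titration calorimetry, and accept no negative before that rescreen.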